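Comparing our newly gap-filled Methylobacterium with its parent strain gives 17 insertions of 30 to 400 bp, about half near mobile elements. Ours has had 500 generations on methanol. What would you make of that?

I would suspect gap-filling artefacts before evolution. Seventeen insertions of that size is a lot for 500 generations, and 30 to 400 bp is too short for typical insertion sequences, which run from about 700 to 2,500 bp. Gaps tend to occur beside mobile elements, where fillers can duplicate flanking sequence or borrow it from another copy.

First compare the insertion coordinates with the gaps in your assembly before filling. Any in or beside a fill are suspect. The next possibility is that the parent assembly lacks sequence present in both strains, through collapsed repeats or because your actual ancestor differs from the published reference.

To separate these, map both strains' raw reads to both assemblies. A real insertion has reads crossing both junctions in the evolved strain only. A bad fill has clipping or poor coverage with both read sets, and should be reassembled locally or reverted to Ns. If both sets support the insertion, it was already in the parent.

For anything unresolved, or if you lack parental reads, run PCR from unique flanks on the evolved strain and frozen ancestor side by side, then Sanger sequence the products. Adding 3 to 5% DMSO helps with this GC-rich DNA. To find the real adaptations, run breseq against the parent reference, since it also detects new mobile element insertions directly from reads.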